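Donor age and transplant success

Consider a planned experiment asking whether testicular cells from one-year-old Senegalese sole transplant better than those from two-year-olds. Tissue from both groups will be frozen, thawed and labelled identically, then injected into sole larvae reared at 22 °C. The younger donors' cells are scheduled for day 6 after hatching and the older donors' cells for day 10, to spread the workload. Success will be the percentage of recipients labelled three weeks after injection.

Recipient stage must be fixed before donor age can be judged. Incorporation is highest at the onset of metamorphosis, about 10 days after hatching and 5.2 mm at this temperature, when injection leaves roughly a quarter of larvae labelled three weeks later. Injection on day 6, 16 or 20 yields under half that proportion. The proposed schedule could therefore make older donors appear superior even if the cells were equally good. Moving both groups to day 6 would sacrifice positives. Assign sibling larvae randomly to the two donor groups, and inject both on the day metamorphosis begins.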